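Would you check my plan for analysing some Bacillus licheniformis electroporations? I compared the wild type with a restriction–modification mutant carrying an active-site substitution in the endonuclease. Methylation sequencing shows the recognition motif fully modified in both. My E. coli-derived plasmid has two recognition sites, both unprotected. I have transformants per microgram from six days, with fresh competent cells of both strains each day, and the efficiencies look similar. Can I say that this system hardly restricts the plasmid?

Yes, provided the interval is narrow. Similar efficiencies can mislead when a mutant has also lost its methyltransferase, because that loss can switch on a methylation-dependent nuclease and substitute one barrier for another. Your substitution disables only the endonuclease, and methylation is intact, so the direct comparison is the right one.

1. For each day, calculate d = log10(mutant efficiency) − log10(wild-type efficiency). Pairing by day accounts for conditions that the two strains shared.
2. Find the mean, m, and the standard deviation, s, of the six differences.
3. Report fold restriction as 10^m.
4. Calculate m ± 2.57 × s/√6, and raise ten to each limit to obtain the 95% confidence interval.

If that interval sits tightly around one, conclude that the system restricts this plasmid little under your conditions. If it includes one but extends to values you would consider substantial, add independent days before deciding. You need no additional strains for this question. Keep the claim specific to the plasmid you tested, since one with more recognition sites could be restricted more strongly.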